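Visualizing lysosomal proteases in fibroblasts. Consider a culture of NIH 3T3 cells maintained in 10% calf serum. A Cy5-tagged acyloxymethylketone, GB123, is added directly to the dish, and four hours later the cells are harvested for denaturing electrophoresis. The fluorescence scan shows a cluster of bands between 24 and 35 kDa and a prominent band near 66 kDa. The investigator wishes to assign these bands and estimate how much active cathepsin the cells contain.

Persistence through SDS-PAGE is often taken as proof that a probe's warhead has reacted. Serum albumin breaks this rule, because non-quenched probes of this family label it without the warhead. It therefore appears strongly near 66 kDa with both GB123 and the nonreactive amide GB125. The quenched probe GB119 gives little albumin signal, apparently because its quencher stays attached, but it may also miss cathepsin B.

Assignment requires two controls. Inhibitor pretreatment tests the need for protease activity, and the amide tests the need for the warhead. Treat cells for one hour with 50 µM JPM-OEt or 0.1% DMSO, then for four hours with 1 µM of either probe, and scan the complete gel.

A band counts as cathepsin activity only if it fades with inhibitor and is missing from the amide lane. The lower cluster should pass, while albumin should fail both tests. Measure passing bands separately, since summing the lane exaggerates activity.

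These expectations rest on limited, qualitative evidence. With another dye, scaffold or washing routine, establish the inactive control's pattern afresh.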